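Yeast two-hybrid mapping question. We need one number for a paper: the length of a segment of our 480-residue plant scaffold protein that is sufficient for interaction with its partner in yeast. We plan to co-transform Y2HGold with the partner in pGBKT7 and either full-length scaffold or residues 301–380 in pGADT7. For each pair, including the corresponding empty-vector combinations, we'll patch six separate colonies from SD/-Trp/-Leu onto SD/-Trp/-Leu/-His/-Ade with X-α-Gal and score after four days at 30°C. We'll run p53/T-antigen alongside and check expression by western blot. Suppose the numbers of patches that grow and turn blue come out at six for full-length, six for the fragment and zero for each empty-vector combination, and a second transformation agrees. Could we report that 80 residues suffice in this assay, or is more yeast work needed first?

The claim is that residues 301–380, which is 80 residues counted inclusively, are sufficient for interaction in this assay. It would fail if the fragment patches grew and turned blue for some reason other than the pairing of fragment and partner.

The most obvious such reason is autoactivation by the bait, but the partner with empty pGADT7 gives no positive patches. A subtler one is that cutting the fragment out of the scaffold exposes a surface that switches on the reporters without the partner. Controls on the full-length protein would miss that. The comparison that would reveal it is the fragment with empty pGBKT7, which is already included and is also negative. Since that vector expresses the Gal4 DNA-binding domain, binding to that domain alone is covered too.

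A reporter mutation or an unusual transformant would not plausibly account for six separate colonies and a second transformation. Leaky HIS3 expression or a heavy inoculum would not explain growth without adenine together with blue colour when the controls, patched the same way, stay negative. Poor expression mainly undermines negative results, and the western blot addresses it in any case, while p53/T-antigen confirms that the plates and reporters work.

The remaining doubts concern claims that are not being made. A yeast protein could bridge the pair, or the fragment could also bind other proteins, but the fragment would still suffice for interaction with this partner in yeast. A shorter segment might work, and another region might bind independently, but further truncations and deletions would test minimality and necessity. Likewise, six positive patches for each construct would not establish equal affinity, and sufficiency does not require it.

With those results, the number can be reported with high confidence, and no more yeast work is needed. Suitable wording is: "An 80-residue segment of the scaffold (residues 301–380) is sufficient for interaction with the partner in the yeast two-hybrid assay."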